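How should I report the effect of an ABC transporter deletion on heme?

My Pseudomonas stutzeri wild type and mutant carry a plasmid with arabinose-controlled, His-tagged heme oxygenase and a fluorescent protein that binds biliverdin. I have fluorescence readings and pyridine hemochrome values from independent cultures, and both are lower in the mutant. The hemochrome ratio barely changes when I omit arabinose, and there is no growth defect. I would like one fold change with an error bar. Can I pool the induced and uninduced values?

A heme oxygenase sensor makes its signal by destroying heme, so it can change the quantity it reports. Omitting arabinose does not guarantee that this stops, because the promoter can leak. A small amount of enzyme may upset mutant and wild type differently while growth stays normal.

Pooling would therefore give you a fold change for sensor-carrying cells only. Your two assays can agree, and your two ratios can match, even if the deletion alone raises heme. Here is how to get the number you want.

1. **Add wild type and mutant with empty vector or no plasmid.** Grow them in parallel with the induced and uninduced sensor strains, holding medium, heme supply and harvest time constant.
2. Quantify heme chemically in all six groups and divide by biomass. Repeat the whole design in independent biological runs.
3. Within each run and condition, compute R = mutant heme/wild-type heme. Average ln R for the sensor-free pair and form the 95% interval as mean ± t × SD/√n, where n is the number of runs and t has n − 1 degrees of freedom. Exponentiate to get your fold change and error bar.
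4. Compute D = ln(R with sensor) − ln(R without sensor) in each run, separately for induced and uninduced cells, and form intervals in the same way. A clear departure from zero means that the effect depends on the construct.
5. Probe uninduced lysates with an anti-His antibody to look for leaked oxygenase.
6. Confirm the sensor-free hemochrome result by porphyrin fluorescence, since these assays can point in opposite directions. The fluorescence method strips iron from heme and also detects protoporphyrin already present, so subtract an unheated blank. Report any remaining conflict as unresolved.

Evidence for sign reversal is sparse, and leakage is a plausible but unproven explanation. The sensor is still useful for screening, but until you have the sensor-free pair, limit your claim to cells that carry it.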